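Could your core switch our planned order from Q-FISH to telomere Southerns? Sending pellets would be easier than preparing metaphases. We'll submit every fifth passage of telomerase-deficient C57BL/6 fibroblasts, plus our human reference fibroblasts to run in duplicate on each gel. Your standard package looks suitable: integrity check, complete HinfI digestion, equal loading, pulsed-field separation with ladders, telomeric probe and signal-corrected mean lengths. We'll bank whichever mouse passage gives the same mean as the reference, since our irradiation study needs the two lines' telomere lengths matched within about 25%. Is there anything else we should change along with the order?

A Southern measures the whole terminal restriction fragment, which includes the telomeric repeats plus the adjoining DNA out to the nearest HinfI site. Q-FISH measures probe binding to the repeats themselves. When following one line over successive passages, the extra DNA is roughly constant and matters little. Your banking decision, however, rests on equating a mouse value with a human one, and the two species have different subtelomeric sequences and restriction sites.

In human cells, that adjoining stretch, including variant repeats that resist digestion, commonly contributes a few kilobases. There is no reason to assume the mouse contribution is the same. The difference would be minor beside the tens of kilobases in ordinary C57BL/6 telomeres, but you will be choosing a passage at which they have shortened to human size. For illustration, two samples could both read 8 kb while containing 4 kb and 1 kb of adjoining DNA. Their repeat tracts would then be 4 kb and 7 kb, far outside your 25% tolerance. The actual offsets might be closer, but nothing in this order would tell you.

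The standard package deals well with other sources of error. The integrity check guards against degradation, complete digestion prevents artificially long fragments, and pulsed-field separation resolves the long mouse ones. Signal correction addresses the extra probe bound by longer telomeres, and duplicate references reveal variation between lanes and gels. None of these separates repeats from adjoining DNA, so you could obtain a highly reproducible match and still bank the wrong passage. Additional restriction enzymes might shrink the offsets without making them equal, and subtracting a generic value would assume the very quantity that is unknown.

Keep the Q-FISH order for choosing the passage, with mouse and human metaphases hybridized and imaged together, and match them on signal at the chromosome ends. Pellets would save preparation, but the metaphases provide the comparison your irradiation study depends on.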